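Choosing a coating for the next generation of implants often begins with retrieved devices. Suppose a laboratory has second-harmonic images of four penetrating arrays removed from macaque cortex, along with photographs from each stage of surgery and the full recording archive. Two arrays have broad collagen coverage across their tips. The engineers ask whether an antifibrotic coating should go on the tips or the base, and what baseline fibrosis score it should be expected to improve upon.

Both decisions depend on how much of that collagen is scar. Normal pia also generates second-harmonic signal and can be pulled over the tips during retrieval. Counting it would inflate the baseline and could direct the coating to the wrong place.

Trace the vessels in tip-facing images of the uncleaned arrays. Mirror the traces and overlay them on the pre-insertion photographs, positioning each grid from its placement photograph. Matching paths identify original pia, provided shifted or rotated overlays fit worse.

Next, examine recordings from the matched electrodes. Large spikes persisting into late sessions support tips in cortex, with pia displaced at removal. Poor recordings leave failed penetration or gradual lifting possible.

Label each electrode's tissue pial, probably fibrotic, or unresolved. Cellular collagen extending from the base without clear vessels suggests fibrosis. Calculate the baseline and its distribution without pial tissue, both including and excluding unresolved electrodes. Defer the coating decision if the answers conflict.

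Vessel matching has had little validation, and a match does not exclude scar alongside the pia.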